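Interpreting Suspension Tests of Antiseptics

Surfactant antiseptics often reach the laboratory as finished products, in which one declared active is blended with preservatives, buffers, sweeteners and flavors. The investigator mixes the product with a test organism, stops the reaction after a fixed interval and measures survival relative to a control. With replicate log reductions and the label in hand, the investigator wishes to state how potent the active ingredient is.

A product's log reduction belongs to the whole mixture, whose excipients can subtract activity as well as add it. Benzoate, for instance, can weaken cetylpyridinium chloride enough to turn a virucidal pass into a failure, although the evidence is limited and in vitro.

To establish potency, measure the active on its own. Then reintroduce suspect excipients singly, beginning with aromatic or hydrophobic anions for cationic actives. Run the product in parallel, holding concentration, pH, soil and time constant. Losses exceeding replicate variation reveal antagonism. Without these comparisons, draw conclusions only about the formulation.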